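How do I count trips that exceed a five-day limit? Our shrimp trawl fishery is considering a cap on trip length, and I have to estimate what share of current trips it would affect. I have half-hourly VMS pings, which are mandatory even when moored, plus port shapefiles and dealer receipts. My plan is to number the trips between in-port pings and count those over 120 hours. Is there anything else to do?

Yes, look for port calls without pings. Moored units do fall silent, turning two three-day trips into one apparent exceedance. Simply excluding gappy tracks could discard real long trips too.

Take each gap and subtract (distance to port before + distance after)/transit speed. When an inbound boat reappears outbound and the remainder allows a stop, split the trip. Set thresholds for each port from trips you know, and corroborate with dealer receipts. End and restart the clock at the dock using those travel times. Only then count durations above 120 hours.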